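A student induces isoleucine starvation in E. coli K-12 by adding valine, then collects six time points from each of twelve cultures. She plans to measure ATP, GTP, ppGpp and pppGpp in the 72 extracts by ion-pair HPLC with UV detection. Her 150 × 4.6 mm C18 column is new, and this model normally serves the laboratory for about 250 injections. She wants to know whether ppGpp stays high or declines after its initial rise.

**1. Why could running everything in time order mislead her?**

The ppGpp peak can split into overlapping sharp and flat components by injection 30–50, even while ATP and GTP look acceptable. Counting only the sharp component could create a false decline. Divalent metal buildup is the likely cause, although this is inferred from EDTA reversing the problem.

**2. What should she build into the sequence?**

She should schedule an EDTA wash, since water and solvents remove metals poorly. Provided the column tolerates pH 8, she runs 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly 30 mL of 5% acetonitrile to prevent precipitation. Her normal organic wash and ion-pair re-equilibration follow. Every 20–25 injections is a starting interval, to be shortened if a ppGpp standard, checked every tenth injection, deforms.

**3. Will a maintained column deliver all four nucleotides?**

It may still miss basal ppGpp and pppGpp. She should spike extracts at the expected concentrations and, if those peaks cannot be quantified, measure both separately by strong anion exchange.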